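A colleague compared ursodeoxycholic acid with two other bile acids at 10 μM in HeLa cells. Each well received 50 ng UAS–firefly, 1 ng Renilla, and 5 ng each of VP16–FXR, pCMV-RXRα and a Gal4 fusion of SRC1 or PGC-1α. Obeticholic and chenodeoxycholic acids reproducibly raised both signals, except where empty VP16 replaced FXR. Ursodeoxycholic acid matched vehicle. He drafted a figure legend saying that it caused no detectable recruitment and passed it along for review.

His reading is sound. Negative FXR results deserve suspicion when cells receive only the two fusions and reporters. Gal4 takes care of binding DNA, yet FXR can still need added RXR to recruit coactivators detectably. In that stripped-down design, weaker bile acids can look inactive with SRC1, and even obeticholic acid can fail with PGC-1α.

Here, unfused RXRα was already in every well. The response to chenodeoxycholic acid also shows that the mix supports a weaker agonist with both coactivators. There is no missing partner to restore, and the experiment needs no redesign.

He should finish the analysis in the ordinary way. For each coactivator, he should calculate firefly/Renilla, divide by the mean ratio in vehicle wells given identical plasmids, and display the independent repeats with their spread. The empty VP16 controls belong in the figure because they show that induction depends on FXR.

The legend can keep its conclusion. It should state the cell line, the 10 μM concentration and the two coactivator constructs, and note that recruitment was measured with RXRα present.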